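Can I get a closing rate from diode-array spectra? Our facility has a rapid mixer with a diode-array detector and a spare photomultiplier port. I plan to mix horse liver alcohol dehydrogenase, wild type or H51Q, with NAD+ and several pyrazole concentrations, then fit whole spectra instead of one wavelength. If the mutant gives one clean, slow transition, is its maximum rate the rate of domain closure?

Every wavelength in your dataset would be watching the same pyrazole reaction. In H51Q, that reaction contains a slow ligand-specific step, which puts its limiting rate around 30-fold below trifluoroethanol's. The delay is in the chemistry, so it is there with any detector. One clean transition does not tell you whether it comes before or after pyrazole binds.

Put that spare port to work for fluorescence. Keep the pyrazole series, and add 4–30 mM trifluoroethanol with 2 µM sites, excitation at 290–295 nm and emission at 320–340 nm. Vary NAD+ in both series, and match pH and temperature for the two proteins.

Get observed rates from exponential-plus-linear fits, then limiting rates from the sequential equation (pyrazole) and the ping-pong equation (trifluoroethanol). Try both step orders in a global fit. Throw out any model that makes a step before trapping strongly dependent on which trap arrives later.

Expect the mutant to look much less impaired with trifluoroethanol, and use that global fluorescence fit for your closure estimate, described as model-dependent.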